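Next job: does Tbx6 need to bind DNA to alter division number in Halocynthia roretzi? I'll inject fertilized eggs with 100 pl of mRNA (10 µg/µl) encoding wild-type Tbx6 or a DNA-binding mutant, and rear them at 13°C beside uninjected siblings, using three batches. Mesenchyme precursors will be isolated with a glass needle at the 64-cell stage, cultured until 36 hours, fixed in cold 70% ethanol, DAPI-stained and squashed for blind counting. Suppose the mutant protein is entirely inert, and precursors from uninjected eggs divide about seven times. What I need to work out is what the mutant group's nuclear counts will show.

Seven divisions would give about 128 nuclei per isolate, and an inert protein should leave that alone. But my mutant group also differs from its uninjected siblings in receiving a puncture, some fluid and a load of RNA, so I need to size those up.

A Halocynthia egg is roughly 280 µm across, or about 11 nl. My 100 pl is around 1% of that, and these eggs generally tolerate careful injection, so the wound and volume worry me little. The RNA is another matter. At 10 µg/µl, I am delivering 1 ng, roughly ten or more times a usual ascidian dose. Per unit volume, that resembles putting about 90 ng into a Xenopus egg, and it could rival the egg's entire mRNA pool.

That much transcript can compete for ribosomes, initiation factors and RNA-binding proteins, whatever it encodes. Cleaving cells must keep making cyclins, and mesenchyme, with seven rounds still to complete, is particularly exposed to slowing or early arrest. The effect needn't be large to mislead me. Cycles only about 15% longer could cost one round by fixation if the cells are still dividing, which would halve the count. Early cleavage could still look normal when I isolate the precursors.

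So I expect the mutant group to have fewer nuclei than uninjected siblings, probably with more scatter, even though its protein does nothing. Something like 30–64 nuclei, or five to six rounds, is a rough guess, and only a test can establish the size. I could easily misread that drop as Tbx6 acting without binding DNA. I'll add siblings injected with the same amount of a neutral mRNA, such as GFP, which the inert mutant should match, and titrate down to the lowest dose at which wild-type Tbx6 works. A requirement for DNA binding would then show as wild type changing counts relative to that control while a comparably expressed mutant does not.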